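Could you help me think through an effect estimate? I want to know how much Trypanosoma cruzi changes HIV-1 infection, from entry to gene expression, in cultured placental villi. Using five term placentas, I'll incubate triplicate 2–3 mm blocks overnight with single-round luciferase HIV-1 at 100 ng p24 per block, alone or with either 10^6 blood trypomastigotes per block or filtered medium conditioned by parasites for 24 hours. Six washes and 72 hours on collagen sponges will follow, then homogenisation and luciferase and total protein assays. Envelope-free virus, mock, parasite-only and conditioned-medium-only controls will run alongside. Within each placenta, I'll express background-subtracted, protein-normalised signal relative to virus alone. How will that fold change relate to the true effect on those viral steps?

Luciferase from a single-round virus reflects the combined success of entry, reverse transcription, integration and expression, without amplification by spread. The fold change would mislead if a treatment altered light per milligram by some other route.

Tissue injury is the first candidate, since trypomastigotes invade cells and shed proteases, and the viral stock carries producer-cell material. However, the viral dose is identical across the compared arms and cannot spread. Free parasites are washed away after one night, and their intracellular cycle takes roughly four to five days, so extensive rupture is unlikely before harvest. Some surface damage is plausible, but an artefactual halving would require losing about half the reporter-producing capacity. Histology or hCG release from the parasite-only and conditioned-medium-only blocks could confirm that nothing so large occurs.

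Conditioned medium could also be depleted of nutrients or acidified. Trypomastigotes are small and do not divide, though, so 24 hours of conditioning at ordinary densities should change the medium modestly. Six washes and 72 hours of further culture then separate that exposure from the reading, leaving little to interfere with the luciferase reaction. Effects of shed parasite products on the tissue are part of what is being measured.

Extra protein could inflate the denominator. A million parasites contain roughly a few micrograms, against hundreds in a block, and most are washed off. Adhering collagen sponge, serum and retained blood may contribute more, but should do so similarly across arms, adding scatter rather than a consistent bias.

The within-placenta fold change should therefore approximate the true net effect on entry through gene expression, in both direction and size, without a large systematic distortion. A value of 0.5 would mean roughly half as much viral reporter expression under that exposure, although it would not identify which step had changed.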